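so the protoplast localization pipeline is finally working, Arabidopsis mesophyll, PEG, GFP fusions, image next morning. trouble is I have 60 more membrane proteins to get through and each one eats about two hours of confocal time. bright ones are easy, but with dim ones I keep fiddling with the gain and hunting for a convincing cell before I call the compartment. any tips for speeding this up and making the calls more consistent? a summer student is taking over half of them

I'd stop hunting for convincing cells, which is slow and favors overexpression artifacts. Instead, collect a fixed sample and score it later.

1. Co-transfect an mCherry marker for the likeliest compartment, and choose intact cells by that channel alone.
2. Save bright and dim presets, with untransfected controls for each. At high gain, autofluorescence can outline chloroplasts in green, so confirm GFP by lifetime or spectrum before calling anything envelope.
3. Tile a chambered coverslip, then take short stacks of the first 15 qualifying cells, stopping at 30 minutes.
4. Score blind against reference images, requiring perhaps 70% agreement among cells in two transfections.
5. Call anything near background "unresolved", then retry those together with the tag at the other end or in N. benthamiana.

Before splitting the list, you and the student should independently score the same five constructs, including dim ones, and turn your disagreements into written rules.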